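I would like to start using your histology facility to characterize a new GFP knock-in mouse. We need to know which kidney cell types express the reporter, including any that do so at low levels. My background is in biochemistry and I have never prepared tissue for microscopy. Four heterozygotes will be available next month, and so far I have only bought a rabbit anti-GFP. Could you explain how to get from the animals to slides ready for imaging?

I'd make fixed frozen sections and stain them with your anti-GFP, because kidney autofluorescence can hide weak native GFP. Request one or two wild-type littermates now, as they are essential for judging faint signal, and book training and a practice run on a spare mouse.

- Under terminal anesthesia, with trained help and protocol approval, perfuse through the heart with PBS, then about 25 ml of 4% paraformaldehyde.
- Halve the kidneys to expose cortex through papilla, and fix for another four hours at 4 °C.
- Rinse, leave in 30% sucrose until they sink, freeze in OCT embedding compound and store at −80 °C.
- Cut 10 µm cryostat sections onto charged slides and air-dry.
- Block for an hour in PBS with 5% donkey serum and 0.1% Triton X-100.
- Apply anti-GFP overnight at 4 °C in a humid box, trying 1:250 to 1:1000.
- Wash three times, add Alexa Fluor 647 donkey anti-rabbit (1:500, one hour) and DAPI, wash again and mount in antifade. Far-red detection avoids most autofluorescence.

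To identify cells, co-stain neighboring sections with LTL lectin (proximal tubule) and antibodies to uromodulin (thick ascending limb), aquaporin-2 (collecting duct), nephrin (podocytes) and CD31 (endothelium), choosing hosts other than rabbit or mouse.

Image wild-type and knock-in slides with identical settings. If weak signal remains doubtful, try tyramide amplification or confirm by RNAscope.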